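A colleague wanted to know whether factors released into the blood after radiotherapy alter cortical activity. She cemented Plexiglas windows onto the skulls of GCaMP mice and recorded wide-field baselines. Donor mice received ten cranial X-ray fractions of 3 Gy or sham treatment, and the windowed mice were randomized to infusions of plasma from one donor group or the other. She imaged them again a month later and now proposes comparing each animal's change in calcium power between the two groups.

The X-rays went to the donors, so none of the imaging windows was ever in the beam. When a Plexiglas and dental cement window sits through a radiotherapy course, it can lose clarity and mimic reduced activity in the treated group alone. That situation calls for implanting after irradiation and relying on separate controls. Here the windows undergo only ordinary aging, which the recipients of sham plasma share. She should keep her baselines, apply the usual hemoglobin correction, and compare the changes between groups as she proposed.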